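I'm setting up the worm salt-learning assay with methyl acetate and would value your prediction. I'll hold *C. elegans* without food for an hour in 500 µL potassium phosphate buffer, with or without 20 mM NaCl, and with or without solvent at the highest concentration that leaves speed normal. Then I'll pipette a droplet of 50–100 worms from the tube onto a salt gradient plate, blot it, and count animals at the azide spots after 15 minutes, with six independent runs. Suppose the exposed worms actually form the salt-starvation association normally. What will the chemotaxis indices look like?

Let's draw four boxes: salt or no salt during starvation, each with or without methyl acetate. Worms starved without NaCl should still approach it, while those starved with it should lose that attraction or avoid it. Now we imagine getting a false learning defect despite normal speed, and work backwards.

The first suspect is the transfer, because normal speed doesn't establish normal sensation and the worms arrive unwashed. But we carry over only microlitres, blot most of that away, and leave a very volatile solvent to evaporate and disperse into millilitres of agar. The residue is at the origin, so it gives no consistent directional cue, and solvent inside such small animals should also clear quickly. To spoil the result, it would have to disrupt navigation for much of the 15 minutes. We would then also expect weaker attraction in the solvent-exposed, no-salt group, so the design already checks for this. A disturbance affecting only the expression of learned avoidance could escape that control, but nothing here makes one likely.

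Going back another step, could methyl acetate hydrolyse and change the conditioning buffer? It would have to yield millimolar acetic acid to challenge the phosphate or provide a competing ionic cue. Uncatalysed hydrolysis near neutral pH is very slow over an hour, and the worms' esterases occupy a tiny volume compared with 500 µL. With freshly prepared solution, that is unlikely to matter.

We should therefore see clearly positive indices in both no-salt groups, and much lower indices, near zero or negative, in both salt-conditioned groups. The drop caused by conditioning should be about the same with and without methyl acetate, correctly showing normal learning.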